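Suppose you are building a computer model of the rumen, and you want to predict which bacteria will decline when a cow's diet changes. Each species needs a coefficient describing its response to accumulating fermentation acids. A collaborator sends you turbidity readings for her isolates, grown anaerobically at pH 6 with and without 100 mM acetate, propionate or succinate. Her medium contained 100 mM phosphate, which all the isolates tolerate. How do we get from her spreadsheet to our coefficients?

A growth reading reflects the acid and the buffer acting together. Phosphate that costs a bacterium nothing by itself can turn partial inhibition into no growth, or slight stimulation into a heavy loss. A coefficient from this spreadsheet could thus have the wrong size or even the wrong sign, and data from one buffer level cannot tell us.

So our first move is to ask for more cultures. For each isolate, we want every acid and an acid-free control at 0, 10, 50 and 100 mM added phosphate, in three biological replicates, with sterile blanks. She should set the pH once all ingredients are in, measure it after sterilization and gassing, and measure it again after growth.

Next we calculate ionic strength. Multiply each ion's molarity by its charge squared, add them up and halve the total. Include counterions and titrant, and find each dissociation ratio from base/acid = 10^(pH − pKa). Notice that doubly charged ions count fourfold, which is why equal sodium would not give equal ionic strength.

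Salting every tube might worsen inhibition, so we request separate sodium chloride tubes matching each acid's ionic strength. Where an interaction appears, we also want the acid with phosphate swapped for salt of equal ionic strength.

Now subtract the blanks and divide by the acid-free control from the same buffer level. Is that ratio steady as phosphate rises? Test it by fitting turbidity to acid, buffer and their interaction. Fit ionic strength separately, because the recipe largely determines it.

Take coefficients from the weakest buffer holding pH within roughly 0.2–0.3 units, once neighboring levels agree. Tackle drift with less sugar, earlier sampling or automatic titration. When levels disagree, keep separate estimates alongside final pH, since drift is another explanation.

This behavior is sparsely documented, its mechanism is unsettled, and it varies with pH. Repeat the check at other pH values your model will visit.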